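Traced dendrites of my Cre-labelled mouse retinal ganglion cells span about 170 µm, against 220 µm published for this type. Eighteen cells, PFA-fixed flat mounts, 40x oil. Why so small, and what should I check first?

My best bet is a difference in retinal location or measurement method, with shrinkage contributing. Check the scale and the paper's definition of diameter first, since both take minutes.

1. Confirm pixel size with a stage micrometer, then remeasure exactly as the paper did. A diameter calculated from convex hull area is smaller than the longest span.
2. Plot diameter against eccentricity and quadrant. Some types vary enough to explain your whole gap, with sustained ON alpha cells, for example, being much smaller temporally. Compare matched locations and ages.
3. Inspect the tips. If they fade or meet the image edge, amplify with an antibody against your reporter and take tiled stacks at 0.5 µm steps.
4. Consider shrinkage, especially if the published cells were imaged live. PFA alone is unlikely to cost 23%, but drying or dehydration adds to it. Measure the same vessel landmarks before fixation and after mounting, and use an aqueous mountant with spacers.
5. Verify identity, because many Cre lines label several types. Look for clusters in your 18 diameters and check stratification against the ChAT bands.

If the gap persists, fill five or so cells with Neurobiotin at known locations. Larger filled arbors would point to incomplete labelling, while agreement would support reporting 170 µm for your population and conditions.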